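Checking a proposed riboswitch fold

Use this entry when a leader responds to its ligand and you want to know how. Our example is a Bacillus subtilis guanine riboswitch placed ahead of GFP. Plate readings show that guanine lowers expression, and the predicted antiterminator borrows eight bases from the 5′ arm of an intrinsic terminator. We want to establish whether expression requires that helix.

1. Mark the eight shared positions. Exchanging each base with its terminator partner disrupts the antiterminator while keeping the hairpin complementary.
2. Make cumulative series of one, two, three, and more exchanges from each end. Changing all eight at once is risky, since just four beside the loop can weaken termination with pairing, GC content, and U-tract intact.
3. Clone every variant, including wild type, again without the aptamer and the antiterminator's upstream strand. This essential control exposes terminator damage that stability predictions can miss.
4. Read the complete switches with and without guanine, alongside the shortened constructs. Calculate readthrough as (F − B)/(C − B), using shortened-construct fluorescence F, cell background B, and a matched terminator-free reporter C.
5. Retain variants with near-wild-type readthrough, allowing for replicate scatter and the switch's range. Perhaps only two or three exchanges will be usable, although that guidance comes from a single terminator.
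6. Conclude from the smallest retained mutants that stay dark, checking that both series agree. These support the model, whereas bright mutants with leaky terminators cannot refute it.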